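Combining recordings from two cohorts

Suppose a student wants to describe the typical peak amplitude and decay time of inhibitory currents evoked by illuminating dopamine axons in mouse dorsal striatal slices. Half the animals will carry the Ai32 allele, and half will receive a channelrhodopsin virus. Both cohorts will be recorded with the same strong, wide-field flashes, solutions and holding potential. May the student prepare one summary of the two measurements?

A combined summary is appropriate. The way channelrhodopsin is supplied matters when measuring the delay from flash to current, which is longer with Ai32 than with virus. This student, however, is measuring only amplitude and decay, and the size and kinetics of these currents are similar with both routes. A later start does not itself alter either measurement. The student should therefore measure each peak from baseline, fit the decay from the peak onward, average within cells, and pool the cohorts, accounting as usual for cells that share an animal.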